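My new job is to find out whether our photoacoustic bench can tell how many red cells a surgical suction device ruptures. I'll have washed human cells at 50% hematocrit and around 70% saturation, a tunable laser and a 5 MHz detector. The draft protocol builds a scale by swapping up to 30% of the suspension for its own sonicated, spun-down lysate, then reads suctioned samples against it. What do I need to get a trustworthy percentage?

The scale will look convincing. Spun lysate lowers apparent total hemoglobin almost linearly, by about a third at 30%, with little change in saturation. But the spin may take hemoglobin out, whereas ruptured cells in my samples leave theirs behind. The scale could therefore understate suction damage, so my priority is a comparison with nothing removed.

1. I'll reserve unlysed suspension from each batch. Without that baseline, lysis looks like low hematocrit.
2. I'll read the spun mixtures at 700 and 905 nm and divide amplitudes by fluence and gain. At each wavelength, the result is proportional to εoxy × Coxy + εdeoxy × Cdeoxy, using tabulated extinction coefficients. Solving the pair and adding the concentrations gives T.
3. For those mixtures only, I'll estimate lysate fraction as 1 − T/T0, with T0 from the baseline. This often misses a few percent, can be ten points out at higher fractions, and has yet to be compared with a standard hemolysis assay.
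4. I'll freeze-thaw another portion, confirm lysis by microscopy and mix it, debris and all, 30:70 with intact suspension.
5. I'll verify that this mixture and the unlysed control hold equal hemoglobin, using an assay that lyses every cell.
6. I'll make a 30:70 saline dilution too. Unless it clearly lowers the signal, I must fix the setup and repeat.
7. I'll compare all three in three separate preparations, with the same oxygenation, temperature, stirring and geometry.

If the unspun mixture reads low despite equal hemoglobin, T no longer measures total hemoglobin, although I still won't know the mechanism. I'll then try a curve from unspun standards and accept it only if it agrees with a free-hemoglobin assay on suctioned samples.

If only saline reads low, I'll keep the hemoglobin calibration up to 30% lysis and get my damage percentage from free hemoglobin in the supernatant.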